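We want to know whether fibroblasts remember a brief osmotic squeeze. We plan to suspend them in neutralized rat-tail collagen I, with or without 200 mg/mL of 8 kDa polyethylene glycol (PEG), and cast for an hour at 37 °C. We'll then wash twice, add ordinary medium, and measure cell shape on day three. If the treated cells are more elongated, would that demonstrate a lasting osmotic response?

Best answer: Consider what else is happening during that hour. Your temporary treatment overlaps with the construction of the cells' permanent surroundings. Anything that changes how a scaffold assembles can leave its mark long after being washed away, and the occupants go on responding to the altered scaffold.

Your PEG dose is roughly 100% fractional volume occupancy, so the collagen will assemble under heavy crowding. The two groups will spend three days in different matrices, and what looks like cellular memory could be a response to their present environment.

Specifically, 8 kDa PEG at that level makes collagen form long, thick bundles like those around muscle fascicles, outdoing even gelation at 4 °C. Expect the gel to be around five times stiffer, too. Your untreated collagen will be at the finest end of the range. Changing to larger PEG at equal occupancy shortens and thins the fibers, possibly through increased viscosity, but still doesn't make them match the control.

Add a group with 400 Da PEG at matched osmotic pressure, which crowds little and leaves the fibers fine. Also cast cell-free gels with and without the 8 kDa PEG, wash them twice, and seed unexposed cells on top to see whether the matrix alone changes their shape. Check fibers by confocal reflectance and stiffness by atomic force microscopy. You'd have support for osmotic memory if elongation persisted in the 400 Da group while its matrix matched the untreated one.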